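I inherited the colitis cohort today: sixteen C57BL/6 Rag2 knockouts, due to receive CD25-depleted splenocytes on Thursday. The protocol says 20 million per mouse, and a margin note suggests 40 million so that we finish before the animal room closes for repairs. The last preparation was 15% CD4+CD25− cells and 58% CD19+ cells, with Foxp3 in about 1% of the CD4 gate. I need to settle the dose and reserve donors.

Keep the dose at 20 million, because at 40 million my mice may never get sick. Multiplying by 0.15, I would be going from 3 million conventional CD4 cells to 6 million. That larger pool, with my B cells and leftover CD25−Foxp3+ cells, can restore regulation, partly through conversion into Tregs. Unchanged percentages therefore guarantee nothing, and experience with purified CD4 transfers doesn't apply. If I need more T cells, I'll remove the B cells. The threshold is poorly mapped, so any new dose gets a side-by-side pilot with histology at four weeks.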